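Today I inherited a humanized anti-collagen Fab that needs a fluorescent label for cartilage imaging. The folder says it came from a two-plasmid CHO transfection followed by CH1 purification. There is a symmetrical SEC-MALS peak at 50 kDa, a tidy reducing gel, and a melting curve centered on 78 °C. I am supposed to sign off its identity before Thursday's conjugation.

What here tells me that each molecule has a light chain? Nothing does. Certain humanized Fd chains slip past BiP and leave CHO cells disulfide-bonded to each other, even when light chain is supplied. That homodimer would stick to the resin and reproduce every trace in this folder, so I could be labeling largely inactive protein.

I'll submit unlabeled, unreduced material for intact LC-MS. I need predicted masses for Fd–Fd, Fd–light and light–light, with modifications included and 2 Da removed per disulfide. My signature waits until I see which pairs are there.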